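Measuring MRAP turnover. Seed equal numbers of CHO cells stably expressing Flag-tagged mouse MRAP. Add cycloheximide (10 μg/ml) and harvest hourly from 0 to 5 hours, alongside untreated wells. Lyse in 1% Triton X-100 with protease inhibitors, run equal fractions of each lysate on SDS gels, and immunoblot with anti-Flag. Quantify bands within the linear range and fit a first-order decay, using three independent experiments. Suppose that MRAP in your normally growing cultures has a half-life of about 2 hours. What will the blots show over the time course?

Let's start with what the drug does. Cycloheximide at 10 μg/ml stops most translation in CHO cells within minutes, so we are watching the existing MRAP pool disappear. With a 2-hour half-life, the rate constant is about 0.35 per hour, and each hour leaves about 71% of what was there before.

We should ask whether degradation carries on normally, because we have also stopped production of the machinery that destroys MRAP. If an essential factor were short-lived, or free ubiquitin ran low, the decay would slow and we would overestimate the half-life. To matter much, that factor would have to become limiting within the first two or three hours, when most of the signal is lost. Proteasomes, lysosomal proteases and most trafficking components last far longer than that, and nothing here points to an unusually unstable regulator. Any effect is likelier to be slight flattening at the last points than a different overall result.

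We might also wonder about loading, since untreated cells keep growing while treated cells stop. Equal fractions from equally seeded wells are the right choice here, because we want the MRAP remaining per culture. Growth adds roughly 15 to 25% to untreated wells over five hours, so we normalize to time zero. Dilution by growth is also small beside a 2-hour turnover.

So we expect the Flag signal to fade steadily, to roughly 100, 71, 50, 35, 25 and 18% of its starting value at 0, 1, 2, 3, 4 and 5 hours, while the untreated lanes stay level or rise slightly. If MRAP runs as a doublet of glycosylated and unglycosylated forms, we sum the bands for total turnover. A plot of log intensity against time should be close to straight, giving a fitted half-life of about 2 hours.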